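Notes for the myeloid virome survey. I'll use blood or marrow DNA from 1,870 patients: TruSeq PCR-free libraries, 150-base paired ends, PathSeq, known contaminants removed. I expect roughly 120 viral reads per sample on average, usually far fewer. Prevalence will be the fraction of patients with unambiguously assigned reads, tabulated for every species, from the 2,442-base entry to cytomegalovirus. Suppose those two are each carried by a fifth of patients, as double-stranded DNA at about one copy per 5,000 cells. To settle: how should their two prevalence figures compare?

Cytomegalovirus will appear far more prevalent, probably by tenfold or more, although both viruses are carried by 20% of patients.

At equal copy number, read yield scales with genome length. Cytomegalovirus is about 236,000 bases long, so it supplies nearly 100 times as many fragments as the 2,442-base entry.

Assuming 30-fold human coverage, one copy per 5,000 diploid cells gives roughly 0.003-fold viral coverage. That means about 2.4 read pairs per cytomegalovirus carrier and 0.024 per carrier of the small virus. If one pair counts as positive, Poisson sampling detects roughly 90% and 2.4% of carriers, giving apparent prevalences near 18% and 0.5%. At 100-fold coverage, these would be roughly 20% and 1.5%. The average of 120 viral reads does not help, because it pools all species and is inflated by heavily loaded samples.

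I will label these figures as detection rates and list genome length and detection limit beside each. Length normalisation can correct burden but cannot recover carriers with zero reads, so comparing true prevalence needs targeted PCR or capture with adequate DNA input.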